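Normal calcium flashes in an axon might persuade you that a neuron is firing normally. In fly memory cells given the channel NaChBac for several days, you would be wrong. Spikes have nearly vanished, and slower electrical changes probably sustain the flashes.

An unchanged blot can be just as deceptive. Two enzymes trim the surface protein annexin A2 into similarly sized pieces, so inhibiting one leaves much the same band. Inhibiting both preserves the protein. In these examples, an alternative source keeps a signal alive after one source is lost.

Exercise.

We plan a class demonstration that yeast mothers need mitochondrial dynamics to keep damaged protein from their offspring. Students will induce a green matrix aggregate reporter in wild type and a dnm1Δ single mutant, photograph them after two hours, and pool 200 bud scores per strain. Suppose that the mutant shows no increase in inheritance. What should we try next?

Solution. The score reports where aggregates end up, however they got there. Fission matches the lost spikes or the inhibited enzyme. The alternative source of retention is the net produced by unopposed fusion, where aggregates gather. It can cancel or reverse the defect, teaching the class that fission is unnecessary. Counting more buds would not help.

As with the enzymes, block both routes. Delete FZO1 in the dnm1Δ strain and check that its mitochondria are tubular. Prepare dnm1Δ mgm1Δ as well, whose matrix is thought to be divided, to explore residual clustering within it. Have students follow aggregate number for 90 minutes after induction and then score buds. Expect slower clustering and more inheritance in the first strain, and almost no clustering in the second.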